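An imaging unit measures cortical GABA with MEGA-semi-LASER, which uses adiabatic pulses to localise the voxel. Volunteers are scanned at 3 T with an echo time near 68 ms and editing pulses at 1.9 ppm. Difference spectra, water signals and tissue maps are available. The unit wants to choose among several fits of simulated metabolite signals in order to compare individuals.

Prefer the fit whose plotted GABA component avoids 3.2 ppm over a level baseline, even if peaks remain. Whatever the localisation, editing yields G + M + A: GABA, macromolecules and any 3.2 ppm artefact. With fitted GABA curve F, the residual is G + M + A − F, plus noise. It vanishes only when F includes A, so artefact variation becomes apparent GABA variation. Since grey matter is richer in GABA, such contamination should weaken the rank correlation of uncorrected, water-referenced estimates with grey matter fraction. Check that too if your sample is large, as direct evidence for this sequence is thin.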